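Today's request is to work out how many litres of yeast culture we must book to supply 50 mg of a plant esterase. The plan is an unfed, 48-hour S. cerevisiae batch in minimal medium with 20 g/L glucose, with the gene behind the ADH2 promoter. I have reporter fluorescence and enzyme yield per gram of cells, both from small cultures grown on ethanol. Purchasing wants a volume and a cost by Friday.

Scaling those yields could leave us badly short. After glucose runs out in minimal medium, ADH2 may deliver only a few percent of its output in ethanol-grown cells. I cannot quote a firm volume yet. SSA1 is my first candidate because it rises through that transition and peaks near our harvest, whereas HXT7 peaks a day earlier. Its support is only sparse reporter data, so I will put the esterase behind both and run small 48-hour glucose batches beside ADH2. The litres needed are 50 divided by the best recovered yield in mg/L.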